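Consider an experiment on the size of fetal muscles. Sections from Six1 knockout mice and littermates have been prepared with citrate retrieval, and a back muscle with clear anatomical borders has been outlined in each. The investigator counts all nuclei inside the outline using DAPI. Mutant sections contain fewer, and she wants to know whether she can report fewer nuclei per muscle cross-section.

A hasty report that blamed this deficit on faint staining would discard a valid finding. That concern arises when a mutation reduces the protein used to recognize a cell, as loss of SIX regulators may do to PAX7, leaving surviving cells below the detection threshold. DAPI, however, binds DNA, so detection does not depend on expression of a SIX target. No special permeabilization is needed. The investigator should count at matched anatomical levels, average the sections within each fetus, and compare genotypes as usual, reporting total nuclei per cross-section.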